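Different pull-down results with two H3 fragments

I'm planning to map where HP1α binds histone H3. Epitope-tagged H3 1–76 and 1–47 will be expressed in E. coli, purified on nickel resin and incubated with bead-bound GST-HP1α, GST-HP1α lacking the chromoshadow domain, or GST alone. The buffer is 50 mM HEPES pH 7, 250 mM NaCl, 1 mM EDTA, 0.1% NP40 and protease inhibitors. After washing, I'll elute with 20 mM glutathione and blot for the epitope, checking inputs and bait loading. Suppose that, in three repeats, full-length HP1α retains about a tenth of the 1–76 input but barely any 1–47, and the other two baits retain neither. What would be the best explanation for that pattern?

Bacterially expressed H3 lacks K9 methylation, so this pull-down reports binding independent of the chromodomain's usual methyl-lysine recognition. Contaminating DNA could in principle bridge the proteins, but it fits poorly here. The 1–47 fragment keeps the highly basic tail, and the truncated HP1α keeps its DNA-binding hinge, so bridging should also appear in those combinations. The 250 mM NaCl further weakens such contacts.

The best explanation is that HP1α binds H3 directly through its chromoshadow domain, and that binding requires residues within 48–76, at the start of the globular region. The site either lies in that stretch or spans the cut at residue 47.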